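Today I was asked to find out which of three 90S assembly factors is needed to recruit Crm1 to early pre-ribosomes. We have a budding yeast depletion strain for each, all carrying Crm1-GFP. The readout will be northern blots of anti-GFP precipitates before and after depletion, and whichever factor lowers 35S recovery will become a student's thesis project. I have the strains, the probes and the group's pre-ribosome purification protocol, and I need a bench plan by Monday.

I can only see a loss of 35S if undepleted cells give a signal. Our usual Tris/acetate/magnesium/Triton buffer works for assembly factors, but with Crm1 it can bring down the bait and lose every pre-ribosome. All three depletions would then look alike, and I would be ranking background. The binding buffer is therefore my main decision.

1. I will make 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, plus protease inhibitors. Changing only our detergent might not suffice. I do not need to prepare GTP-locked Ran.
2. I will chill the cultures, including an untagged control, for five minutes with 0.1 mg/ml cycloheximide. I will break them in 20 mM HEPES (pH 7.5), 10 mM KCl, 2.5 mM MgCl2, 1 mM EGTA, 1 mM DTT and 0.1 mg/ml cycloheximide.
3. Each tube gets 15 A260 units of cleared extract in 250 µl and 500 µl of phosphate buffer with RNase inhibitor, with NP-40 Alternative at 0.2% final.
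4. Binding takes two hours at 4°C on 25 µl of anti-GFP beads, followed by four washes in phosphate buffer with 0.2% NP-40.
5. A fifth of the beads goes to a bait blot, and the remainder goes to RNA extraction.

Support for this recipe is thin and qualitative, so I will first divide an undepleted extract between the two complete buffers. I want 35S enriched alongside 27S and 20S, which mark the known cargoes. If I recover Crm1 without those cargoes, missing 35S tells me nothing. Pwp2 in the phosphate buffer will check specificity, since it should give 35S and 23S without 20S, 27S or 25S.

Only then will I start the depletions, comparing each precipitate with its own input because depletion can itself change precursor levels.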